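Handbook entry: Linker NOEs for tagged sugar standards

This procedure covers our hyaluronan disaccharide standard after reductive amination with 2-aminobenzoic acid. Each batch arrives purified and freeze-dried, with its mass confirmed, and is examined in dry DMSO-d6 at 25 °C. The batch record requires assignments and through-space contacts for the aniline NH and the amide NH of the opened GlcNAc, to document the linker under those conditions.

Use the routine acquisition. In water, seeing both protons calls for a pH screen extending to about 10, because their exchange with solvent can balance at an unexpectedly alkaline value. Dry DMSO-d6 supplies no pool of exchangeable solvent protons, so that problem does not arise here.

1. Dry the batch thoroughly and use a fresh solvent ampoule, because absorbed moisture promotes exchange.
2. Dissolve it without adding base. An aqueous pH optimum does not transfer to this solvent, and base could alter the species being documented.
3. Record a 1D spectrum to check the residual water and locate both NH signals.
4. Assign them with COSY, TOCSY and a carbon HSQC. Hydroxyl protons also appear in DMSO, so position alone is an unreliable guide.
5. Collect a NOESY, or a ROESY if the NOEs are near zero, and measure three-bond couplings. Treat these as averages, since the opened ring is flexible.
6. Enter the solvent and temperature with the results, because the contacts describe the molecule in DMSO and may differ in water.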